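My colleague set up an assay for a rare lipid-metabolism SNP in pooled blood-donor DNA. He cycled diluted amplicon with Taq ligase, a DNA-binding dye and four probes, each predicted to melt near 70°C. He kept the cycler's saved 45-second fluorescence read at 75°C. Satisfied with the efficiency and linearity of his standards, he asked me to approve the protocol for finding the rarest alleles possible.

I would first cut the read to the shortest time the cycler handles reliably. Ligase appears to join probes falsely even above their predicted melting temperatures, so ten spare seconds can roughly triple detection and quantification limits while efficiency looks fine. I would also shorten one probe per strand to melt at 65–67°C. The evidence is narrow, so he should compare settings using standards and about 25 wild-type samples. Each detection limit is the frequency corresponding to the wild-type mean threshold cycle minus three standard deviations.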